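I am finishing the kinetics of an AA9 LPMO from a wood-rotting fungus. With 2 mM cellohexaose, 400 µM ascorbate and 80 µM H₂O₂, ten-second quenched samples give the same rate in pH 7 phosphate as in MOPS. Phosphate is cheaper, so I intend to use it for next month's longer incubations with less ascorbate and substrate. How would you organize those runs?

Check the buffers again first, because matching initial rates can conceal both roughly tenfold slower copper reduction and earlier inactivation in phosphate. One reduction sustains many cleavages, so slower reduction matters only once re-reduction becomes limiting, which your leaner conditions encourage.

In both buffers, step ascorbate down to 25 µM and separately decrease cellohexaose. Diverging initial rates suggest limiting reduction. Follow every reaction to its plateau and, if peroxide remains, add enzyme. Renewed consumption signals inactivation. Evidence covers few enzymes, so keep phosphate if your rates and total turnovers both match.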